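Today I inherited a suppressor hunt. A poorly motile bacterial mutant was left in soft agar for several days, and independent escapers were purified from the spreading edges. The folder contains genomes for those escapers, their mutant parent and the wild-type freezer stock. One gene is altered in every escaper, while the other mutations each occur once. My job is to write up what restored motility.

The only wild-type genome came straight from the freezer, so it cannot tell me what days in soft agar select. Even motile cells can evolve to spread faster, which might explain my unanimous gene.

I will take independent wild-type colonies through identical plates, timing and edge purification, then sequence them. After subtracting parental variants, I will flag genes hit in both backgrounds as probable assay adaptations. Then I will group the mutant-specific changes by pathway, since those single hits may converge on the original defect. Until alleles are rebuilt, my report will name only candidates.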